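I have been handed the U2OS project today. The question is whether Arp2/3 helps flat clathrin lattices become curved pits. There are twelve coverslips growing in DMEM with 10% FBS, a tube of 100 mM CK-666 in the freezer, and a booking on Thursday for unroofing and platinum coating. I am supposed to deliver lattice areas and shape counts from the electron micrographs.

My first impulse is to dose the dishes as they are, but that much serum would leave lots of branched actin standing. I could then dismiss Arp2/3 without ever having properly inhibited it.

So on Wednesday eight coverslips go into 0.1% FBS for about 18 hours. On Thursday four get 4 µL of stock per 2 mL of L-15 with 0.1% FBS, making 200 µM, for 4 hours at 37°C without CO₂. Four get the same medium with 0.2% DMSO. Those are my real reference, since starving alone favors larger, more numerous flat lattices. The last four stay fed.

I must avoid any warm rinse in growth medium, where branches would be back in half a minute. I'll go straight into ice-cold buffer with phalloidin, sonicate for one second and fix.

How will I know the drug worked? I'll first tally lattices touching branched actin in all three groups. I want networks present in controls and absent from most treated lattices. If they are still widespread, I cannot trust a negative answer. Shapes and areas come afterward.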